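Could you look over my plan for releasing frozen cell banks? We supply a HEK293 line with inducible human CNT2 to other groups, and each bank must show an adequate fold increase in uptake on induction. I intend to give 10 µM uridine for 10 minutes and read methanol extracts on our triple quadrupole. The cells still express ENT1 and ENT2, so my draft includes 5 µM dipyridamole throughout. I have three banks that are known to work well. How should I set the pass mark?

Settle the inhibitor before the pass mark, because dipyridamole could cost you about half your fold increase. In CNT3 uridine assays it can lift the uninduced signal proportionally more than the induced one. Your instrument also sees uridine made by the cells, which may accumulate when both exits are shut. That mechanism is unproven, and CNT2 needs its own check.

Thaw a good bank and run induced and uninduced triplicates under three conditions: buffer alone, 50 nM nitrobenzylthioinosine (NBMPR) to block ENT1, and 5 µM dipyridamole. Include dishes without added uridine for each. If an inhibitor raises these blanks, suspect retention of cellular uridine.

Calculate induced/uninduced from the protein-normalised rates. Leave the blanks unsubtracted, since they can make up half the control and removing them leaves a small, noisy denominator. Keep whichever condition gives the widest ratio, even if another gives bigger peaks. I would expect NBMPR, with buffer alone close behind.

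Then run all three good banks repeatedly in that condition and base your threshold on their spread. Should you change substrate, choose the inhibitor afresh.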